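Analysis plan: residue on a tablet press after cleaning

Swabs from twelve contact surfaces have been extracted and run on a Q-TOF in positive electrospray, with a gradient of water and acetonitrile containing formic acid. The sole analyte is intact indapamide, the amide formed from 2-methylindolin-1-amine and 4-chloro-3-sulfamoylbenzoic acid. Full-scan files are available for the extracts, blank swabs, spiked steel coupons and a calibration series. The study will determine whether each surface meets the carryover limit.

The quantifier will be the ordinary [M+H]⁺ of indapamide, at m/z 366.0674.

A different choice can be necessary for free, easily oxidised amines. Unacylated 2-methylindolin-1-amine, for instance, can lose two hydrogens and appear mainly at 147.0917, so that a search at 149.1073 misses most of its signal. Our analyte, however, carries that amino group as an amide, and it protonates normally. No dehydrogenated ion needs to be added to this method.

We will extract 366.0674 with a window of ±0.003 Da, after checking that this covers the mass error of the calibrants. A peak will be assigned to indapamide when its retention time matches the standard, with the chlorine isotope pattern as support where the signal allows. Blank swabs must be free of interference at that time.

Peak areas will be converted to amounts using the calibration series, corrected for recovery from the coupons and divided by the area swabbed. Each result will then be compared with the carryover limit. Surfaces giving no peak will be reported as below the detection limit.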